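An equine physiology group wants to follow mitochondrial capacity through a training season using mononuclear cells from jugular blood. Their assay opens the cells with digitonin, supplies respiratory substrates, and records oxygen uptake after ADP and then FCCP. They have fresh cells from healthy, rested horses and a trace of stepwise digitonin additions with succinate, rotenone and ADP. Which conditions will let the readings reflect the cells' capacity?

Let f be the fraction of cells opened. Added ADP reaches only that fraction, so the measured ADP-stimulated rate is roughly P = f × true capacity + (1 − f) × intact-cell respiration. FCCP also stimulates unopened cells. Incomplete opening therefore leaves the uncoupled rate, E, above P.

Next, electron transfer sustains P, so true E cannot be smaller than P. A measured E below P implies inhibition. Excess digitonin does this, and a greater excess lowers both rates. In human mononuclear cells, the stepwise titration is biphasic and its maximum already lies in the inhibitory range.

It follows that dosing must be judged from complete runs. Give separate chambers single doses below the titration maximum, with pyruvate and malate. After about 15 minutes, add ADP, glutamate and succinate for P. Titrate FCCP carefully, without oligomycin, for E. Deduct the rate left after rotenone and antimycin A. Select the dose at which the rates converge while both remain high.

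Convergence assumes that phosphorylation is not limiting, which needs checking in horses. If P levels off across neighboring doses while E remains higher, the gap may be physiological. Adding detergent to close it would only damage the measurement.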